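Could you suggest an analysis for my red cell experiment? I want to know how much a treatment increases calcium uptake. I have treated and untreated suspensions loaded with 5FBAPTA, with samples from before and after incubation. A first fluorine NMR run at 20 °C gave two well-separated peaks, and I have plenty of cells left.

Use the remaining cells to recover a signal that run probably missed. About a third of the chelated calcium seems to reside in a protein-associated complex that is invisible at 20 °C, so two peaks understate uptake. Wash the cells without calcium, freeze and thaw them, and acquire relaxed spectra at 37 °C. Fit the broad resonance around 7.3 ppm (P) together with the free (F) and ordinary bound (B) signals. Your bound fraction is (B + P)/(F + B + P). The one-third estimate rests on little evidence, so determine P in both groups.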